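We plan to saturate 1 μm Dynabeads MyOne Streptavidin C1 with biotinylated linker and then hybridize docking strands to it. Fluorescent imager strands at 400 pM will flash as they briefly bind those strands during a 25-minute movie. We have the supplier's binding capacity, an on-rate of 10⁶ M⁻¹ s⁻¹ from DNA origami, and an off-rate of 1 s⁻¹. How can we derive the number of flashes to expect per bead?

Each accessible site binds k_on × c imagers per second at concentration c, so N sites give E ≈ N × k_on × c × t events in time t, here 0.6N. Capacity cannot supply N, because beads prepared this way show about a thousandfold fewer sites by imaging.

Instead, record a pilot movie, merge consecutive-frame localizations into events, and subtract a noncomplementary control. Starting from E/0.6, simulate binding with your two rates until N reproduces each bead's E. Since N's absolute accuracy is unsettled, predict flashes using that count together with the same on-rate.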